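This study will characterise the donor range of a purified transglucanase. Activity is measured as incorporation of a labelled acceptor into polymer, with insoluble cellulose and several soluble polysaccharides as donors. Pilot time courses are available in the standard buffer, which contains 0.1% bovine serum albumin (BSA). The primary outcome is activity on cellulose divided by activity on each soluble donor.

Pilot ratios will be treated as provisional, because low BSA can selectively depress cellulose activity, probably through enzyme adsorption, even when rates are linear.

**Primary analysis.** We will plot activity on every donor against BSA at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), fixing temperature and loading (20 µl per 20 mg of cellulose). Cellulose-only increases will indicate a surface effect, and shared increases will suggest stabilisation. Ratios will be reported at the lowest concentration approaching maximal cellulose activity. We anticipate about 3%, but that expectation rests on one enzyme.

**Retention.** At each concentration, enzyme will stand on cellulose overnight, humidified and acceptor-free, before a six-hour buffer elution. Eluate activity on a soluble donor will be divided by that of a parallel control lacking cellulose. A fraction that increases with BSA will count as support for adsorption.

**Interpretation.** Untreated and 6 M NaOH-pretreated cellulose will be analysed separately. Ratios that remain BSA-dependent will not be called preferences, and none will be extrapolated to intrinsic specificity or cell walls.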